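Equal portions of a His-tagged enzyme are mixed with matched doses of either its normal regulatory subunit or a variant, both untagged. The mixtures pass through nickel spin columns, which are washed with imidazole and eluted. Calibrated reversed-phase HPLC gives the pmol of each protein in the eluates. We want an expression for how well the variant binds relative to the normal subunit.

Eluted subunit comprises bound material plus background, so subtract an enzyme-free run to obtain the bound amount, P. Eluted enzyme equals input, I, times the fraction surviving the washes, f. Dividing by eluted enzyme gives:

[P(variant) / (I × f(variant))] / [P(normal) / (I × f(normal))] = [P(variant) / P(normal)] × [f(normal) / f(variant)].

If binding improves retention, the last factor exceeds one for a weak variant and hides part of its defect. Therefore report P(variant) / P(normal), showing enzyme recovery separately. Divide by recovered enzyme only when replicated enzyme-only controls show that neither subunit changes f.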